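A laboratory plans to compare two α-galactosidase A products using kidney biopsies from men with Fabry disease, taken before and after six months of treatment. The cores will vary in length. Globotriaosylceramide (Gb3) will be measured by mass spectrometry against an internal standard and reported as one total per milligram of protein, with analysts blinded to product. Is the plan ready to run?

Unequal core size is a natural concern, but expressing results per milligram of protein allows for it.

The weaker point is collapsing distinguishable molecules into a single figure. Whenever only some constituents respond, the others dilute or cancel their signal. Immunologists see this in inflamed mouse lungs, where successful removal of conventional dendritic cells is hidden by a rise in inflammatory ones counted with them.

Here the concealing constituent need not rise at all. If half the starting Gb3 persisted, products leaving a tenth and a fifth of the rest would read 55% and 60%, and might be declared interchangeable.

In Fabry mouse kidney, mono- and di-hydroxylated Gb3 form just such a floor, while non-hydroxylated Gb3 falls. Whether this holds in people over six months needs checking, so amend the plan first. Acquire species with zero, one and two extra hydroxyls, and compare each class with the patient's baseline. Specify in advance that, if the hydroxylated classes persist, products will be compared on the non-hydroxylated sum, with the other classes and the total reported alongside.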